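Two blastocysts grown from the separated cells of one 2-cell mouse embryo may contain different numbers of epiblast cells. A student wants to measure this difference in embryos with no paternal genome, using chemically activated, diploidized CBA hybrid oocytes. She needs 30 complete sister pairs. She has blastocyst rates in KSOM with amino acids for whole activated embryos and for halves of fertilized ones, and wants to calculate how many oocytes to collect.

Follow one oocyte through the experiment. It becomes a diploid 2-cell embryo with probability a. Both cells then survive separation with probability s, both form blastocysts with probability q, and the pair is recovered through imaging with probability r. Each probability is conditional on the preceding step, so M oocytes give M × a × s × q × r pairs on average. Therefore M = 30/(a × s × q × r).

Deriving q from her existing rates assumes that parthenogenesis and splitting have predictable joint effects. Yet split parthenotes can largely fail in KSOM(aa) that supports both her reference groups. As q approaches zero, M grows without limit, however high s is.

She must therefore measure q directly. She should start with the human IVF medium SAGE 1-Step and compare another, such as Global, giving each about 25 split parthenotes from shared activations. After 72 hours, she counts pairs with two blastocysts and substitutes a lower confidence bound for q. The failure is known from one laboratory and strain, so this pilot also checks her own conditions.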